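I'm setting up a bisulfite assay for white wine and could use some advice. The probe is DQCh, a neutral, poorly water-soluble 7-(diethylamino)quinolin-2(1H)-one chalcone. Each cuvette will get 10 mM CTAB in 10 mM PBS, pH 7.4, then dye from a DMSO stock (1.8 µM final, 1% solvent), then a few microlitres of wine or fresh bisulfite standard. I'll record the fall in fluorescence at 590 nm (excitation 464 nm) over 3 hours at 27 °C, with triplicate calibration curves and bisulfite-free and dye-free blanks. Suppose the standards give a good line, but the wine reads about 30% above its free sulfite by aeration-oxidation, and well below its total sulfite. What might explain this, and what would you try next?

Could dye outside the micelles distort the signal? At 10 mM, CTAB is at least ten times its critical micelle concentration, and micelles far outnumber the molecules of this hydrophobic dye. Nearly all of it should be solubilised, and any aqueous fraction is shared by standards and samples, so calibration absorbs it.

The methods do, however, measure different sulfite pools. Aeration-oxidation measures free sulfite quickly in cold acid, where adducts are fairly stable. Your assay dilutes the wine several hundredfold and holds it at pH 7.4 for three hours. That favours release from weaker carbonyl adducts, such as those with pyruvate and sugars, while the tighter acetaldehyde adduct is more persistent. A reading between free and total follows naturally.

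To test this, run pyruvate-bisulfite and acetaldehyde-bisulfite mixtures through both methods, check spike recovery, and see whether shorter incubations with matched standards narrow the gap. The likeliest explanation is that you are measuring free sulfite plus part of the reversibly bound pool.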